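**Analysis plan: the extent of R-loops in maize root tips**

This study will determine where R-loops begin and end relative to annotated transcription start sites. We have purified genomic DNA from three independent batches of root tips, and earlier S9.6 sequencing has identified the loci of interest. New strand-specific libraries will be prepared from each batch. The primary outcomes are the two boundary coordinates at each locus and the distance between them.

We will digest with mung bean nuclease (5 U per 100 µl, overnight, 37 °C) before purification, sonication and immunoprecipitation. This enzyme eliminates the displaced strand and severs junctions with little loss of hybrid. Restriction digestion is unsuitable because recognition sites would dictate most coordinates. S1 is excluded because it displaces boundaries and degrades strand-specific maps. Boundaries will be defined as read-start pileups that RNase H abolishes, and reported as population averages. Because the dose was established for Arabidopsis, we will titrate around it, seeking sharp edges without losing known loci.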